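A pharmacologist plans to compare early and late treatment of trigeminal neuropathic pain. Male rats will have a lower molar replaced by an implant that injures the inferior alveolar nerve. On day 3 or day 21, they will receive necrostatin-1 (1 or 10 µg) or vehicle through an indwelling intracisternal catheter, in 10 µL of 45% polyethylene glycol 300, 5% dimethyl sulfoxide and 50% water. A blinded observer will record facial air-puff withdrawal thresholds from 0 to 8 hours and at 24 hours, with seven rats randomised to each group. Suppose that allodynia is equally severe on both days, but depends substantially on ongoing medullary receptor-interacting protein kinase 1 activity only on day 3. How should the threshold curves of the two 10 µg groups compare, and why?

It helps to start with how much drug reaches the medulla and for how long. Ten micrograms of necrostatin-1 is about 39 nmol, or 3.9 mM in your syringe. Mixed into roughly 300 µL of cerebrospinal fluid, that gives around 130 µM, against cellular potency near or below 1 µM. Tissue levels will be lower, but there is ample margin. Fluid turnover of roughly 2 to 3 µL per minute implies a half-life of one to two hours, and uptake into blood will shorten it. Your first eight hours should capture the effect, with essentially no drug left at 24 hours.

The solvent could itself affect sensory transmission. It contains over 2 moles of solute per litre, but roughly thirtyfold dilution leaves 1.5% polyethylene glycol and under 0.2% dimethyl sulfoxide, adding about 80 mOsm per litre before water exchange and clearance reduce it. A brief disturbance is plausible. To hide the comparison, however, it would have to hold thresholds near the floor or cutoff for hours, which is unlikely from one small bolus. Your vehicle groups on each day would also reveal it.

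Necrostatin-1 also inhibits indoleamine 2,3-dioxygenase, which could conceivably give some relief on day 21. That takes concentrations roughly tens of times higher than kinase inhibition, so any such action in tissue should be weaker and fade sooner. It is unlikely to make the curves match.

You should see both 10 µg groups start from similarly low thresholds. On day 3, thresholds should rise clearly above vehicle, probably peak within the first few hours, and return to the allodynic baseline by 24 hours. On day 21, they should stay close to vehicle. Equal severity doesn't imply an equal response, because inhibiting the kinase relieves allodynia only while its activity is helping to maintain it.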